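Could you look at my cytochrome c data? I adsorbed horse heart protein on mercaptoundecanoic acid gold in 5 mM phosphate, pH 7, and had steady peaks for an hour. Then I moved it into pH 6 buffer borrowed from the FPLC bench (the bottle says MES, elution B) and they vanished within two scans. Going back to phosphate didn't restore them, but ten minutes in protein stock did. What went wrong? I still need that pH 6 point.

The borrowed buffer almost certainly washed your protein off. An ion-exchange elution B typically contains about 1 M NaCl, which screens the attraction between cytochrome c's lysines and the carboxylate surface. Returning to phosphate couldn't replace the lost protein, whereas the stock did, so your monolayer should be fine.

Make fresh 5 mM phosphate at pH 6 by mixing 5 mM solutions of the monobasic and dibasic salts, with no added NaCl. Reload for ten to twenty minutes, rinse with dilute buffer, and record at pH 7, then 6, then 7 again to check that the film survives. Expect little change in midpoint. Phosphate buffers weakly at pH 6, so check the pH in the cell. For firmer control, use 10 mM MES free acid adjusted with KOH.

To confirm the cause, ask for the bottle's recipe or measure its conductivity. A 1 M NaCl solution reads roughly 85 mS/cm, against less than 1 for your phosphate.

Rinse the cell, counter electrode and reference well before starting, since even 1% carryover could add 10 mM salt. If the peaks still fade, look for KCl leaking from the reference and add a bridge of working buffer. Failing that, load a fresh film and use its first few scans at pH 6.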